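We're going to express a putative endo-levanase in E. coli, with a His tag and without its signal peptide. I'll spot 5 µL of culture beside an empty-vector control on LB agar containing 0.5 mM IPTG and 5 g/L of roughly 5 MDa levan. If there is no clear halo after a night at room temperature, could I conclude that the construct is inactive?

You would be inferring that a reaction hadn't happened because one of its possible consequences was missing. That inference fails wherever the consequence has requirements of its own. Yeast geneticists meet this when they score DNA repair by growth on selective plates: some colonies carry the correctly rebuilt gene yet don't grow, and nobody knows why.

For you, cleavage is the repair and clearing is the growth. You could abandon a good construct because it cuts levan without making the plate transparent.

In fact, under your conditions, E. coli with plenty of endo-levanase activity can produce a wide halo that is cloudier than its surroundings. About 20 µg of purified enzyme produces a clear centre bordered by turbidity. Cloudiness probably marks an earlier stage of digestion.

Regard either change as a candidate positive. Cut plugs beneath the growth, within any zone, at its border and far away, and sample the control too. Melt them at 100°C and run 0.5 µL by silica thin-layer chromatography beside levan, fructose and short fructan standards. Intact levan stays at the origin, while a ladder found only around your clone supports endo-cleavage, even with no clearing.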